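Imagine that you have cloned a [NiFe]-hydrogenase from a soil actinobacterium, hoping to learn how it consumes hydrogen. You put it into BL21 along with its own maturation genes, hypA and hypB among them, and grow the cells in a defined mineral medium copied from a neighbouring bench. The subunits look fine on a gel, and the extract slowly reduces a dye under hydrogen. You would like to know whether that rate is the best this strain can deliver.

You cannot tell until you vary the nickel. A gel shows protein whether or not the metal is inside, and BL21 is bad at importing it.

So why not simply add plenty? Think about two enzymes from Cupriavidus necator. Its soluble hydrogenase, autoinduced in M9, needs only about 1 µM, even without a transporter, and can lose activity at 25–100 µM. Its regulatory hydrogenase, induced with IPTG, can go on gaining up to 100 µM, even with a transporter. Enzyme, medium and induction all differ, so we cannot say which is responsible. Neither figure is firmly established, labs get different answers, and your enzyme must be checked directly.

Set up three cultures each at 0, 0.3, 1, 5, 25, 100 and 500 µM nickel chloride. Hold induction, harvest and lysis constant. Measure growth, and divide each dye reduction rate by the protein in the assay. Then take the smallest dose that gets you to the top of the curve. If the whole curve stays low, turn to induction, harvest time and extract handling.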